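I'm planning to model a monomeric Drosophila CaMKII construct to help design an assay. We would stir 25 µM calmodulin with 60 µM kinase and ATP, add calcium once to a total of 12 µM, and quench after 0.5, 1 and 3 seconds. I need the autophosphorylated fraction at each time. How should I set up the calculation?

Use a kinetic model that follows calcium on each calmodulin lobe. Calculating fully loaded calmodulin at equilibrium and letting only that form bind kinase can predict about 100 times more autophosphorylation. That gap is known in well-mixed monomeric CaMKII models with limiting calcium and fast readouts, so treat it as a risk for your fly construct.

1. Define nine calmodulin states, with zero, one or two ions on each lobe, and give each a kinase-bound counterpart.
2. Connect them with mass-action equations, constraining the rates by microscopic reversibility and dissociation data appropriate to your proteins.
3. Let paired subunits phosphorylate, starting from about 1 per second with fully loaded calmodulin and 10 to 20 times slower with one loaded lobe.
4. Make free calcium plus all bound ions sum to 12 µM throughout.
5. Integrate to each quench time, and compare with a pilot measurement before relying on absolute fractions.

Build the whole scheme before changing any part. Design the assay from it unless the equilibrium calculation, run as you would actually use it, agrees at all three times.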